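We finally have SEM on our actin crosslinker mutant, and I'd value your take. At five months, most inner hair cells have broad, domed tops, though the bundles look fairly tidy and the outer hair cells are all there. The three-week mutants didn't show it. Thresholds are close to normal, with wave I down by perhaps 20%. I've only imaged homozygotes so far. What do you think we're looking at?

My best bet is a real, age-related change in the inner hair cell apex, but you can't attribute it to the mutation without five-month wild types. Losing a crosslinker could plausibly weaken the cuticular plate and let that actin mesh bulge over time. However, check your background strain. In wild-type FVB/NJ mice, these plates can enlarge and develop a small knob by about four months despite good hearing, which can pass for pathological swelling by SEM. Whether other strains do this is uncertain. Preparation is the other candidate, since older, denser cochleas fix more slowly, so clean three-week samples don't exclude it.

I'd next process three to five homozygotes alongside as many wild-type littermates, perfusing fixative through the windows immediately. Score the fraction of domed cells blind at matched positions, tilting the stage to judge height. Doming only in mutants supports a phenotype, while similar doming in both suggests background or preparation, though the plates could still differ inside. Blisters on supporting cells or variation by batch would favor artifact. Any existing wild-type images from that strain and age are worth checking today.

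Use the opposite ears for confocal stacks with phalloidin and spectrin. Side views should show whether the plate is thinned, broken or bowed, or whether membrane has simply lifted above it. TEM can settle ambiguous cases: a normal older plate stays uniformly dense, while a damaged one may be discontinuous or pushed to the cell border.

I wouldn't lean on wave I yet, as 20% can fall within normal scatter. If it holds against littermates, count paired CtBP2 and GluA2 puncta, since synapse loss could reduce it independently of the domes.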